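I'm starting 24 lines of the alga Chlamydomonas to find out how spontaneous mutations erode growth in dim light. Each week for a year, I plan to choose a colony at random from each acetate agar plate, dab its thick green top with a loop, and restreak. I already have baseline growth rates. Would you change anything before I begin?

Harvest each chosen colony in its entirety, disperse it thoroughly in sterile medium, and start the next plate from that liquid. Your weekly dab would keep drawing on the crowded center, where withstanding deprivation probably matters more than dividing quickly. Over a year, that could select sluggish, stress-resistant algae and make mutations look more damaging than they are. Switching to the outer fringe would tilt the answer the opposite way. The evidence comes from bacteria, so to learn how much it matters in algae, maintain some dabbed lines alongside and compare their growth.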